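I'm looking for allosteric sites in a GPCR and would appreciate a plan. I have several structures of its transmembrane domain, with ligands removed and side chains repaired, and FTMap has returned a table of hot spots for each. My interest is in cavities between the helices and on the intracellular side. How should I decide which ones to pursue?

Rank the hot spots separately for each structure, and pursue any pocket that makes the top three in at least one. Run FTSite as well and include its best three. Give the remaining pockets a second chance by combining counts from hot spots within roughly 5 Å in a shared cavity and ranking again. This pooling is only lightly tested, so verify it on a known complex. Do not impose the familiar 16-cluster minimum from soluble proteins, because even buried GPCR allosteric sites scoring 7 to 13 can bind ligands tightly.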